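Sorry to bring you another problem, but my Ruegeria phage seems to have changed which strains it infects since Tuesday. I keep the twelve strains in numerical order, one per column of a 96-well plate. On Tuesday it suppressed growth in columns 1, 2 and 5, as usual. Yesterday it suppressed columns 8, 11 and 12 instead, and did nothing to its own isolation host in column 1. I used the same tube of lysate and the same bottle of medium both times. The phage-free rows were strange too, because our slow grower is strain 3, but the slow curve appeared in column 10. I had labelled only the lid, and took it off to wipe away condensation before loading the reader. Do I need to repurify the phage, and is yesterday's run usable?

There's no need to repurify, because the plate almost certainly went into the reader rotated by 180 degrees. That turns columns 1, 2 and 5 into 12, 11 and 8, and puts strain 3 in column 10, exactly as you saw. The slow grower moving without any phage is the giveaway.

Yesterday's run should be usable once you remap it:

- Keep the raw file and note the correction on a copy.
- Replace each column number with 13 minus that number.
- Reverse the rows too, swapping A with H, B with G and so on, so that the reported A1 becomes H12.
- Redo blank subtraction and control comparisons, checking that treated and phage-free rows land where you pipetted them.

If the columns are reversed but the rows were already right, the strains were probably loaded in reverse, perhaps from a rotated source plate, so correct only the columns. Repeat the run if any wells remain ambiguous or it will be a key published result.

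For future plates, mark the side of the base at the A1 corner and leave one medium-only well in a fixed position, so that the data reveal the orientation. Prewarming the plate and lid will also cut the condensation.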